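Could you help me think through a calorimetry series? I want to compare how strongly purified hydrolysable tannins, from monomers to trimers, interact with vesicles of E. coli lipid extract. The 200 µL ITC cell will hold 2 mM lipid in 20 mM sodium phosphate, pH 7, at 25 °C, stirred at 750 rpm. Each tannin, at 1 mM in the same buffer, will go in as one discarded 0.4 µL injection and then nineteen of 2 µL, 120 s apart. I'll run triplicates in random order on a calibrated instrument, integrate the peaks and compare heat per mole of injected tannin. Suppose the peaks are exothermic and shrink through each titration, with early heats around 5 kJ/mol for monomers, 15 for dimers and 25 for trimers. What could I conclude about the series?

You could conclude that the larger tannins release more net heat on injection, but you couldn't yet rank their interactions with lipid. The series needs a titration of each tannin into buffer alone.

Your first full injection dilutes the tannin about a hundredfold. At 1 mM, hydrolysable tannins can self-associate, and breaking up those clusters has its own heat. That heat shrinks as tannin accumulates in the cell, so declining peaks need not mean that binding sites are filling. It could plausibly reach several kJ/mol or more, which is comparable to your signals, and it will differ among monomers, dimers and trimers. Dissociation of stacked aromatics is usually endothermic, so it may be hiding some exothermic binding, but unequal masking could still change the gaps or the order. Triplicates and randomisation would simply reproduce this bias.

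Titrate each tannin into buffer with the same stock and injection schedule, and subtract those heats injection by injection, since a constant offset won't remove a changing background. Check that the stocks are still at pH 7, and run one buffer-into-vesicles blank too.

If the order survives, you can say that the larger tannins give more interaction heat per mole under these conditions. Because that heat combines the fraction bound with the binding enthalpy, ranking affinity would also require fitting the corrected curves or measuring free tannin.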